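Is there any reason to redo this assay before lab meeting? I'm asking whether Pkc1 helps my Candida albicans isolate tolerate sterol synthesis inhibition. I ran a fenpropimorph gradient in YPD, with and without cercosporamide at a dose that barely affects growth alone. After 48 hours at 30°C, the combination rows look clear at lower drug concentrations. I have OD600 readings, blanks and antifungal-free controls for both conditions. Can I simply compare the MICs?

Yes, go ahead. The pairing that calls for a redo is cercosporamide with terbinafine. There the inhibitor can give a false negative and reportedly even shields hypersensitive mutants, so you would use staurosporine instead. Your drug is fenpropimorph, which also blocks ergosterol synthesis but is compatible with cercosporamide. Your wells point the same way, since interference would hide sensitization or improve growth.

Subtract the blank from every reading. Divide the combination wells by the cercosporamide-only control, and divide the fenpropimorph-only wells by the control containing neither compound. In each series, find the lowest concentration where the ratio is 0.20 or less. That is your MIC80, and you can present the two values alongside the full curves.

A lower MIC80 with cercosporamide supports a role for Pkc1 in fenpropimorph tolerance, particularly as your dose does little alone. Agreement with a second inhibitor would strengthen an eventual paper, and firm attribution in your isolate would take genetic confirmation. Neither needs to hold up your presentation.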